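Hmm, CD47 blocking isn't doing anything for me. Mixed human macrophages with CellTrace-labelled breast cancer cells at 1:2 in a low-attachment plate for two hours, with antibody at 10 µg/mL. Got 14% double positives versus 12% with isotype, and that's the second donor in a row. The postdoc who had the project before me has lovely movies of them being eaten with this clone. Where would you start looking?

I'd first check whether the postdoc had an opsonising antibody in the well, or used a different format of that clone. Blocking CD47 releases a brake, but macrophages usually also need an eat signal, often through Fc receptors. Two similar donors make donor variation less likely.

My suspects, in order, would be these:

- The eat signal is too weak. Add trastuzumab for HER2-positive cells or cetuximab for EGFR-positive lines such as MDA-MB-231. Try 0.01 to 1 µg/mL, since a submaximal dose leaves room for blockade to help.
- Stuck cells are masking real uptake. Your 12% could be largely conjugates. Harvest with cold PBS and 2 to 5 mM EDTA, then stain for a surface marker your line expresses, such as EpCAM. Engulfed targets will be CellTrace positive but protected from that stain.
- The macrophages differ from the postdoc's. Start with seven days in 50 ng/mL M-CSF, detach gently and run the assay serum-free, particularly if you use human serum, whose IgG competes for Fc receptors.
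- The antibody or targets have changed. Confirm saturating binding with a fluorescent secondary, try a fresh vial and use targets above 90% viability, since dying cells get eaten regardless.

One plate should separate most of these. Run isotype, anti-CD47, opsoniser and both antibodies together, precoating targets for 30 minutes and keeping your ratio and timing. Duplicate the set with 5 to 10 µM cytochalasin D to measure attachment alone, and include Raji cells with rituximab as a positive control if you can borrow some.

If the combination beats opsoniser alone, your blocker works. If cytochalasin barely lowers the double positives, fix the readout. If even the positive control fails, look at the macrophages.

Should flow remain ambiguous, thaw the postdoc's target stock and image pHrodo-labelled cells on adherent macrophages. Do find the isotype movies too, because footage of eating doesn't by itself show that the antibody increased it.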